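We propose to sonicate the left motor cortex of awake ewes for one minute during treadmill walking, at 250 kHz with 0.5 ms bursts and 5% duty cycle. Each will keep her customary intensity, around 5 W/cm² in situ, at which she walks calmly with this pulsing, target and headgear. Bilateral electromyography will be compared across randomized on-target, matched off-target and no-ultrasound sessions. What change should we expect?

Review. Reusing an established dose in conscious animals gave me pause. That goes wrong when the dose was established under anesthesia, where intolerance cannot show itself. Sheep often shake their heads at intensities that do no tissue damage, although nobody knows why. These doses, however, are ones that the same individuals accept awake, under the same conditions, so tolerance is already settled.

Proceed as written. Express rectified amplitude in 30-second segments as a percentage change from baseline. Expect a fall of roughly 4–8% in the right limb, absent in controls, with recovery within about two minutes.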